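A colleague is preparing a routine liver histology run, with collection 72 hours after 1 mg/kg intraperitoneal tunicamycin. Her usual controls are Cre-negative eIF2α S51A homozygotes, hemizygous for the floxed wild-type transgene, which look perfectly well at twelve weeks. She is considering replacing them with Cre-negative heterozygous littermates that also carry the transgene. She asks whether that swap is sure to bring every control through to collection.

A transgene that restores resting health can still fail under acute ER stress. Without the swap, her controls will suffer extensive hepatocyte death and die within three days, probably because they have too little wild-type protein.

The answer is still no: most heterozygous carriers survive this dose, but she cannot count on every one. She should make the swap, allow a few spare animals and monitor with humane endpoints. Any rescued homozygotes should be analyzed separately as possible partial loss-of-function mutants, first trying collection by 24 hours alongside time-matched heterozygotes.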